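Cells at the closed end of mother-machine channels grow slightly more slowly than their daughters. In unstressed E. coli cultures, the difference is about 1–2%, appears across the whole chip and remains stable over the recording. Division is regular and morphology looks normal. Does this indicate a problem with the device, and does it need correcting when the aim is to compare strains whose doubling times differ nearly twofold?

No, this looks like normal old-pole ageing, and it doesn't need correcting for your comparison. The cell at the closed end keeps the same old pole at every division, while its daughters inherit younger ones. In unstressed E. coli, old-pole cells typically grow a percent or two more slowly and settle at a stable rate, just as you describe.

A device problem would more likely show up as growth declining over time, differences between the inlet and outlet ends of the chip, or a progressive slowdown with depth in the channel. Your uniform, stable offset, with regular division and normal morphology, gives no reason to suspect one.

The effect is also tiny beside the difference you are measuring. If the strains double in 25 and 50 minutes, a 2% offset adds 0.5 and 1 minute, leaving the ratio unchanged. Even if it affected only one strain, a ratio of 2.00 would shift by just 0.04.

I'd carry on and keep the analysis consistent:

- Use the same cell class for both strains. Mothers alone are the simplest choice because they give the longest tracks.
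- Discard the first five or so generations after loading, or wait until growth rate plateaus. Count this in generations, since the slower strain needs about twice as long to settle.
- Keep the medium, temperature and flow the same, ideally running both strains in separate lanes of one chip.
- Run about three independent experiments and calculate uncertainty across them, since thousands of divisions on one chip don't capture day-to-day variation.

Imaging every 2 to 3 minutes should suit both strains, and fitting log length against time over each cycle gives an elongation rate to report alongside interdivision time. In the methods, it is enough to say that you measured old-pole mother cells, which grew 1 to 2% more slowly than their daughters.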